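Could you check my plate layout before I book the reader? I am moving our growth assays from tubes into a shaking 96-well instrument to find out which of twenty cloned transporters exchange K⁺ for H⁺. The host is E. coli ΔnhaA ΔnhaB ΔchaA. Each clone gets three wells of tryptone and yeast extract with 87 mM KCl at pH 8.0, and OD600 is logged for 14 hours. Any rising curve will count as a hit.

Leave out the KCl. In wells, as in tubes, it lets the host grow unaided at pH 8.0, and going to pH 8.5 can stop real positives. The broth ingredients already provide potassium.

Buffer at pH 8.0 with 100 mM HEPES–Tris, adding no sodium or potassium salts or hydroxides. Extend the run to 24 hours at 37 °C, since rescue may start late.

These conditions have had little testing, so check on each plate that a known K⁺/H⁺ antiporter rescues while the empty vector and a Na⁺(Li⁺)-only antiporter do not.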